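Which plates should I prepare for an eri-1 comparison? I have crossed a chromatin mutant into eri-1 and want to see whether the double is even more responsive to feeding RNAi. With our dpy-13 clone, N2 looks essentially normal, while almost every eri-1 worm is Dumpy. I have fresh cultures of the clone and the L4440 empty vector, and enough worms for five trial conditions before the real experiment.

Most people would try a broad series down to 10%, but its first halving can leap over the useful range. Since N2 barely responds, eri-1 may be just past the threshold for looking Dumpy, and one-third vector could nearly abolish the phenotype.

Spend your five conditions on 100%, 85%, 75%, 67% and 50% dpy-13 culture in density-matched L4440. Take the strongest leaving around 5–20% of eri-1 Dumpy, since you only need room above it, and compare the double with both parents there. Evidence for this range is slim, so go lower if 50% still affects most worms.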